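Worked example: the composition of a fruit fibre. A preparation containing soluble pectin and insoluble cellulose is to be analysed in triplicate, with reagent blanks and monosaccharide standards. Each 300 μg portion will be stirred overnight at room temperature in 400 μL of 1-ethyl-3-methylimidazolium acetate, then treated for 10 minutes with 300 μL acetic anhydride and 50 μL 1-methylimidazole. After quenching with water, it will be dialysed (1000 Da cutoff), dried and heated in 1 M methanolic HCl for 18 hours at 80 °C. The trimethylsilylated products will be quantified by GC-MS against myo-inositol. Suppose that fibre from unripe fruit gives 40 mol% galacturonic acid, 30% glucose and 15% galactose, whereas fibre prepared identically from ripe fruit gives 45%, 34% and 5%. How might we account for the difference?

Since mole percentages must total 100, I first check whether one change explains all three. If only galactose were lost, everything else would rise by 95/85, taking galacturonic acid from 40% to 44.7% and glucose from 30% to 33.5%. That matches the ripe sample.

Could the preparation have lost soluble pectin, especially the shorter chains of ripe fruit? Room-temperature dissolution and brief acetylation are mild, and fragments would have to shrink to roughly five sugars or fewer to pass readily through the membrane. Substantial pectin loss should also lower the ratio of galacturonic acid to glucose, yet that stays at 1.33 and 1.32. I also wonder about incomplete methanolysis of cellulose, but the pretreatment improves its accessibility, and any remaining shortfall would not explain galactose falling relative to galacturonic acid.

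I would therefore attribute the difference to real galactose loss during ripening, most likely through β-galactosidase trimming the galactan side chains of pectic rhamnogalacturonan I. The ratio of galactose to galacturonic acid falls from 0.375 to 0.11, a drop of about 70%. The rises in galacturonic acid and glucose simply reflect their larger shares of what remains.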